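# Centrifuging blood for plasma S1P

## Harder spins can raise S1P

In fresh citrate plasma from healthy people, sphingosine 1-phosphate (S1P) first falls and then rises as centrifugation intensifies:

- Spinning at 300 g for 15 minutes gives much higher S1P because platelets remain.
- A moderate spin of 1000–2000 g for 10 minutes gives the lowest readings, provided it removes most platelets.
- Spinning at 2000 g or more for 20 minutes raises S1P slightly again.

The rise might come from compressed red cells releasing S1P, longer cell contact or warming, but none of these explanations has been shown. The pattern is not established for other anticoagulants, delayed processing or patient samples.

Results differ between labs. Faster spins sometimes lower S1P, and 1000–1500 g for 10 minutes can leave roughly 130,000–310,000 platelets/µL in EDTA plasma. Count platelets before predicting that a moderate spin reads lower.

## Preparing the plasma

Collect blood in citrate or EDTA. Spin immediately at one fixed setting within 1000–2000 g for 10 minutes, remove the plasma at once, and store it at −80 °C. Correct citrate values for the 10% dilution.

In healthy donors, expect a correlation of about 0.6 between S1P and its carrier, apolipoprotein M. It is much weaker in platelet-rich plasma but changes little after hard spins. In sepsis or kidney disease it can be about 0.2, which need not mean contamination.

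## Transferring reference values

Do not apply plasma values to serum, which can have twice the S1P. Between plasma protocols, match the dilution correction, split each donor's blood between both protocols, and calculate:

factor = exp(mean(ln(new/reference)))

Multiply the reference mean by this factor. Without paired measurements, 0.9 is only a guess for converting from a long, hard spin to a moderate one. Consider it only after counts confirm platelet removal.

## Checking your spin

Split several donors' fresh blood between your moderate spin and 2000 g for 20 minutes, then measure platelets and S1P. If many platelets remain, re-spin separated plasma before freezing (15,000 g, 10 minutes) and compare again. If few remain, keep the moderate spin and convert with your measured factor, whether it reads lower, equal or higher.

The re-spin removes nearly all platelets, though its effect on S1P is not established.

If you cannot run this check, use one prompt, moderate spin throughout, apply no conversion factor, and compare only identically prepared samples.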